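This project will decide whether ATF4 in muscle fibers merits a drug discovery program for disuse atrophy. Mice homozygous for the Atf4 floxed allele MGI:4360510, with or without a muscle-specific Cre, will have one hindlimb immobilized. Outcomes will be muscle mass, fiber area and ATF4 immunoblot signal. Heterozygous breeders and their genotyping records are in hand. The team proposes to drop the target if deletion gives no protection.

The target decision will depend first on qualifying the allele. MGI:4360510 has been reported to be null without Cre because its loxP cassette disrupts the exon 1 splice donor. Two equally deficient groups would waste equally, and we could discard a useful target. The evidence is limited to one colony and does not cover muscle protein.

Before breeding cohorts, we will sequence the insertion junctions and intercross heterozygotes without Cre. We will test homozygote frequency at weaning against 25% and record survival, weight and eye size.

The primary qualification measure will be induced ATF4 in homozygotes divided by that in wild-type littermates, corrected for background and loading. We will assay immobilized muscle and thapsigargin-treated myotubes, confirming the drug response by PERK phosphorylation. A blank induced wild type will invalidate that assay.

Expression within wild-type variation, normal phenotypes and protein loss after Cre will permit the planned comparison. Partial expression will add wild types to every analysis. Absent expression will suspend the decision until muscle-targeted knockdown or a validated allele has been tested.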